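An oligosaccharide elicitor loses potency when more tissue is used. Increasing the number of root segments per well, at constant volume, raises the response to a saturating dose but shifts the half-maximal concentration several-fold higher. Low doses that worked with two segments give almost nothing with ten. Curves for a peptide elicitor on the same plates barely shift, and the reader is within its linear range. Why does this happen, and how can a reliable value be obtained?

The tissue is most likely depleting the elicitor. Roots release glycan hydrolases, which can cut long chitin oligomers within minutes, and offer surfaces for binding. More segments therefore remove a low dose faster, while a saturating dose survives and simply stimulates more cells. The stable peptide curves argue against a general detection problem.

To find the route, incubate a near half-maximal dose for your usual assay time as follows, then test each liquid on two fresh segments beside elicitor incubated in buffer alone:

1. Use cell-free medium conditioned by ten segments. Loss that is prevented by boiling the medium beforehand indicates secreted enzymes. Rinsing and replacing the medium just before dosing may help, but roots keep secreting.
2. Use ten rinsed segments. Loss here alone points to wall-bound enzymes, binding or uptake, which calls for less tissue per volume. HPLC or mass spectrometry can confirm cleavage by revealing shorter fragments.

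For a reliable value, run full curves with one, two and four segments, or increase the volume, and work where the EC50 stops changing. Fit each curve to its own maximum, use the initial rate of rise to limit the time for depletion, and add replicates to offset the weaker signal.

For a chitin oligomer, also run curves with 1 mM acetazolamide, a chitinase inhibitor, present for 30 minutes beforehand and throughout exposure. Match solvent and pH, and check that the peptide response is unchanged. Protection is partial and may vary by species, so report both EC50 values as apparent.

If the EC50 never levels off, extrapolate to zero tissue and report it as an estimate, stating the tissue mass and volume. Match root mass when comparing genotypes, since differences in depletion can mimic differences in sensitivity.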